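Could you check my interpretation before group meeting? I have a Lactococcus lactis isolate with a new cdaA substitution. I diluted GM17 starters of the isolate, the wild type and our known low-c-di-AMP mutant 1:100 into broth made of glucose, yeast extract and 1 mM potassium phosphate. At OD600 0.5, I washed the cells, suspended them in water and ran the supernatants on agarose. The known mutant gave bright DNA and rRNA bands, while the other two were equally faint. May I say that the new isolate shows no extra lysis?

Bands like these appear when water enters cells and bursts them, leaving DNA and ribosomal RNA in the supernatant after intact cells are spun down. A faint lane therefore normally means that few cells broke.

That reading can mislead when cells are harvested from GM17, heart infusion or salted broth, since growth there can keep a fragile mutant intact in water. Your cells, however, finished growing in unsalted glucose-yeast extract broth, with little carryover from the starters. That medium reveals the defect, and your known mutant confirms that the shock worked. Your interpretation stands, and you have no reason to change media.

Finish the work as you normally would.

1. Repeat the same procedure from independent colonies of all three strains.
2. Keep the harvest density, time in water and loading volume matched.
3. Photograph the lanes together at an exposure that does not saturate the bands.

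Report that the isolate showed no detectable increase in lysis under these conditions. The gel is qualitative, so a small difference remains possible.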